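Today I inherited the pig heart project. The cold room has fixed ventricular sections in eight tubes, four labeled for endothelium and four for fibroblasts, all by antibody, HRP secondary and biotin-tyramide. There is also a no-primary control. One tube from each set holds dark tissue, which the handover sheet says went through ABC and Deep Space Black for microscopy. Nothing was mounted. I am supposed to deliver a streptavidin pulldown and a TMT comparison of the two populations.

The customary move is to shelve the dark tubes, assuming that avidin has occupied the biotin and precipitate has trapped the protein. That pays a definite price for a presumed problem. Going from four to three per side would make my 95% intervals roughly 30% wider, and tissue stained this way can still enrich normally after hot SDS. Presumably the avidin denatures while the covalent biotin stays put.

So I will keep them, and I must not soften the lysis. Each tube gets sonicated in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, followed by a full hour at 99 °C. After clearing, equalizing, reducing and alkylating, I will bind at 2% SDS, wash, digest on the beads and randomize the channels.

I cannot assume that limited experience with mouse brain transfers to heart. I will look at summed intensities before normalizing, then see whether each dark sample lands with its siblings on PCA. I will also set dark-versus-pale log ratios beside pale-versus-pale ones. Only a consistent excess would make me add a staining term or remove those samples.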